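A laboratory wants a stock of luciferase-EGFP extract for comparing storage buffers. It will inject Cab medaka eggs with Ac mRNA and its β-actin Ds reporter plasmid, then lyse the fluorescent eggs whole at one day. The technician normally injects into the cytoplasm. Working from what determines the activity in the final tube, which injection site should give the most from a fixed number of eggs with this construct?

Check the promoter first: it is β-actin, so keep injecting the cytoplasm. The choice follows from how activity accumulates in a pooled lysate.

Each harvested egg contributes its enzyme, while each dead egg contributes none. Thus:

Activity per injected egg = fraction harvested × mean activity above background per harvested egg.

Yolk injection lowers survival, so it pays only when the second factor rises enough to compensate. That happens with an ef1αA Ds plasmid and Ac mRNA in day-old Cab eggs, where activity per unit protein rises more than threefold. With β-actin, activity after cytoplasmic injection is at least as high as after yolk injection, and more eggs survive. There is no gain to set against the loss, whatever the reason for the difference between promoters.

The technician should therefore inject the usual mixture into the cytoplasm at the one-cell stage, leaving a few eggs uninjected for background. After a day at 28°C, the fluorescent eggs can be lysed whole and pooled for the buffer comparison as planned.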